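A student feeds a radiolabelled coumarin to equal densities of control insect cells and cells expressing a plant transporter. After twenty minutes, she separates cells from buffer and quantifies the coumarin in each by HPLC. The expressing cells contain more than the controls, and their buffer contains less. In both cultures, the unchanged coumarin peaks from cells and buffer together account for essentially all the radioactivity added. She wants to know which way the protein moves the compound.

**Question 1. Can she rely on measurements of the unchanged coumarin?**

Yes, she can. Such measurements become misleading when cells rapidly turn a substrate into conjugates, as plant cells often do by glycosylating phenolics. An exporter may then shrink a large conjugated store while the small free pool grows, giving the appearance of import. In her cultures, however, essentially all the label is recovered as the original compound. That leaves no room for a substantial conjugated pool, so enzymatic hydrolysis or a search for glycosides would add nothing to the decision.

**Question 2. How should she work through the data?**

She first converts each peak to a concentration using her calibration. She then multiplies by the volume of extract or buffer, including any dilution, to obtain moles per incubation. Calling the cellular amount C and the buffer amount M, she calculates the fraction held by the cells, C/(C + M), for each replicate. Next she records recovery, which is C + M divided by the amount supplied. It is already known to be nearly complete in both cultures, so uneven losses cannot explain the difference. Finally, she compares the retained fractions of expressing and control cells, judging the gap against the variation between replicates. The matched cell densities and incubation times make this a fair comparison.

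**Question 3. What should she conclude?**

Provided the difference exceeds that variation, she should report that the protein promotes net import under these conditions. The expressing cells hold a greater share of the coumarin, and the buffer has lost a corresponding amount. Net export would have left a smaller share in the cells and more outside. The straightforward reading of her experiment is sound, and she can present the cell and buffer amounts, with the recovery, as her evidence.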